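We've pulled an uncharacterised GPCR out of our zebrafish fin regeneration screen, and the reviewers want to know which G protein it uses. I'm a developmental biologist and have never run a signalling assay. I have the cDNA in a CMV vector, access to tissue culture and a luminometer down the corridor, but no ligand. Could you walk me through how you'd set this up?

I'd overexpress it with luciferase reporters, since many GPCRs signal without ligand.

1. Obtain CRE (Gs/Gi), NFAT (Gq) and SRF-RE (mainly G12/13) reporters, plus a positive control receptor for each pathway.
2. Transfect HEK293T cells in triplicate in white 96-well plates: 50 ng reporter, 5 ng Renilla for normalisation and 0 to 50 ng receptor, equalising DNA with empty vector.
3. Read with a dual-luciferase kit after 24 hours, looking for dose-dependent increases. For Gi, give extra CRE wells low (1 to 5 µM) and high (50 µM) forskolin for the last five hours and look for suppression.
4. Repeat three times, confirming with pertussis toxin (Gi), YM-254890 (Gq) or knockout cells (Gs, G12/13).

Flat results don't exclude coupling. Check surface expression with a tagged version and try 28°C, which may help a fish receptor fold. Gs and Gi can also cancel on CRE, so disable each in turn at low forskolin to expose the other.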